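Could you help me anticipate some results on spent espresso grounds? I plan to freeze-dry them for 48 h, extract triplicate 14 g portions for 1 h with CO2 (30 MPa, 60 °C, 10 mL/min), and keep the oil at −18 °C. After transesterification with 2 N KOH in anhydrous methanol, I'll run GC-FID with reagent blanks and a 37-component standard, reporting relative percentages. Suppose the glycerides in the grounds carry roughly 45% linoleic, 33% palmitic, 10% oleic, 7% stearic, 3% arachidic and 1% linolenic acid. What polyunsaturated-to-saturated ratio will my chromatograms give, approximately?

These fatty acids are almost all C16 to C20 chains, and they travel together in mixed triacylglycerols. That matters because supercritical CO2 separates lipids mainly by the size and polarity of the whole molecule. To skew your ratio, it would have to favor linoleic-rich molecules strongly over palmitic-rich ones, yet the main coffee triacylglycerols differ by only a few carbons, and many carry both acids. At 30 MPa and 60 °C, CO2 is dense, roughly 0.83 g/mL, and dissolves them similarly. Even if an hour leaves some oil behind, I would expect the major acids to shift by only a percentage point or so. Methanolic KOH then converts the glycerides to methyl esters, whose FID responses per unit mass are nearly equal across this range.

Your chromatograms should therefore mirror the composition in the grounds. The polyunsaturated acids total 45 + 1 = 46%, and the saturated acids total 33 + 7 + 3 = 43%, with oleic acid in neither group. Expect a ratio of 46/43, or about 1.07.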